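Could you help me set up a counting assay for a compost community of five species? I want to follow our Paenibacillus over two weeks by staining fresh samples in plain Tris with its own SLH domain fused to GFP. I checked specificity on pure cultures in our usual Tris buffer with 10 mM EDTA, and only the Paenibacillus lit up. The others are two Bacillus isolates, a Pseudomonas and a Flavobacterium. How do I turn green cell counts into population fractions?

First establish that green means Paenibacillus in your counting buffer. EDTA releases lipopolysaccharide and disrupts S-layers, so your specificity check may have removed ligands that fresh cells will carry. All four dark species are unresolved, even the Gram-negatives that lack the usual SLH ligand.

1. Divide each washed pure culture in two. Stain one half in plain Tris and the other with 10 mM EDTA, keeping probe concentration, washes and exposure identical.
2. Score intact cells against a GFP-only control. Check surprising positives with a binding-site mutant that you have confirmed no longer labels Paenibacillus.
3. Judge specificity from the untreated halves. Any species labeled there can inflate your count, however dark it is with EDTA.
4. If only Paenibacillus labels, and essentially all its cells do, divide green intact cells by total intact cells. Verify this with known mixtures, including older cultures. Otherwise, use another identifier, such as a specific FISH probe.

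Evidence for such hidden binding is limited and its frequency is unknown, so let your own pairs decide.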